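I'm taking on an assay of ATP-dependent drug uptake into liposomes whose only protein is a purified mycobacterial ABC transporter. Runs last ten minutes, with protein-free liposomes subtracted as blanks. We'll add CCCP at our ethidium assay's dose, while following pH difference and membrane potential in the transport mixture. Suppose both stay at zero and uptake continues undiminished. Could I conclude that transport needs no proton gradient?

Drug sticking to lipid is the first concern, but the blanks account for that.

I would be excluding an energy source because a borrowed inhibitor treatment did nothing. That is unsafe when its action in the real assay is assumed and unidentified transporters could be responsible. In whole M. abscessus, CCCP can inexplicably raise ethidium without raising linezolid, although a pump from a proton-driven family is implicated. A null there doesn't point to ATP.

My liposomes, however, are the textbook setting for assigning an energy source. They contain one known protein, and both components of the proton motive force are measured during transport. Ethidium supplies no part of the argument. Uptake that continues while that force is zero cannot require it.

I'll run the assay as written and, given that result, report ATP-dependent transport that needs no proton gradient.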